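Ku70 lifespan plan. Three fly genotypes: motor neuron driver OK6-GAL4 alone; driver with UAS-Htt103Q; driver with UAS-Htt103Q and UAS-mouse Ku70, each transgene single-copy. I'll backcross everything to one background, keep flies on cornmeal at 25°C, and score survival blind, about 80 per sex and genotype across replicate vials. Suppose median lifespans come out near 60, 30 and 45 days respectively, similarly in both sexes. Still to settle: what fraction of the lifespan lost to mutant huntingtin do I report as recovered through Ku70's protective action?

On those medians, huntingtin costs 30 days and adding Ku70 returns 15. The question is whether something other than Ku70 could supply much of that gain.

The obvious candidate is competition for GAL4, since your rescued flies carry two UAS transgenes and your disease flies carry one. Polyglutamine toxicity is dose-sensitive, so lower huntingtin expression would lengthen life. But a 50% extension would probably need a substantial fall in expression, which requires GAL4 to be close to limiting. One extra single-copy construct adds only a handful of binding sites, against what is ordinarily a much larger pool of GAL4. A small contribution is possible, but I think it unlikely to account for much of a 15-day gain.

The Ku70 insertion could also affect lifespan by disrupting a nearby gene, which backcrossing would not remove. However, a heterozygous insertion that happens to extend life this much would be unusual, and your common background deals with the likelier genetic differences.

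I would report that Ku70 co-expression recovered about 50% of the lost median lifespan, calculated as (45 − 30)/(60 − 30), with a confidence interval for each sex. Protection by Ku70 is the likeliest reading, although the figure doesn't say whether that protection is specific to huntingtin. If you want to put a measured bound on GAL4 competition, add a driver, Htt103Q and UAS-GFP group, or compare huntingtin transcript levels in young flies. I would expect the GFP group to stay near 30 days and your estimate to hold.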